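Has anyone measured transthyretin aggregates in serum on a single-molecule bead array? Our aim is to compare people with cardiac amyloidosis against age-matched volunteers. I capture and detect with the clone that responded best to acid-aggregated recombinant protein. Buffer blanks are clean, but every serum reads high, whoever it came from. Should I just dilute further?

Dilute enough to rule out saturation, but suspect the pair. Transthyretin circulates as an abundant tetramer, so a perfectly normal molecule offers your clone up to four sites. Dilution lowers tetramers and aggregates together and is unlikely to restore contrast.

Use a capture antibody that tolerates any conformation, and find a detector whose epitope becomes accessible only when transthyretin unfolds. Then measure ten or more patient sera and as many identically handled volunteer sera with both your old and new detectors. You want volunteers close to blank and patients clearly above them. Accept a dimmer assay to get that. Picking the winner on acid-aggregated protein never tested whether it could ignore tetramers, so keep that preparation only as a positive control.

I am extrapolating from p53, and your serum comparison must establish whether the approach transfers. If it does, check extreme values for anti-mouse antibodies. The new pair may also see misfolded monomers, so use it for pull-down and super-resolution imaging, and compare cluster sizes with a denatured monomer control.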